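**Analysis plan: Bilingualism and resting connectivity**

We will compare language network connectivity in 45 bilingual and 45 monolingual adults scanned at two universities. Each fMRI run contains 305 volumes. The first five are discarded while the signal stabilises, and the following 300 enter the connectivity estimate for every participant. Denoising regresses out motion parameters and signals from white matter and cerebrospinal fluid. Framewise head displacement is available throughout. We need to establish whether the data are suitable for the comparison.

**Choice of quality measure.** We will assess residual motion effects using mean framewise displacement. That measure is insufficient when frames are censored according to each person's movement or signal spikes, because it then omits the worst movements and leaves unequal data loss untested. Such designs also require checks against censored count and proportion retained. In our design, the same five initial volumes are dropped from everyone, regardless of behaviour. Both quantities are constant and cannot explain differences between participants, so the standard motion check applies.

**Procedure.** Separately for each university, we will correlate every connection with mean displacement across participants. We will permute displacement values to generate a null distribution and calculate the area shared by the observed and null densities.

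**Decision rule.** If overlap exceeds the conventional 95% at both universities, we will compare the language groups. Otherwise, we will review denoising, inspect individual scans and repeat the check before testing our hypothesis.

**Reporting.** We will give overlaps before and after any exclusions, interpreting a pass as evidence of little widespread linear association with motion.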